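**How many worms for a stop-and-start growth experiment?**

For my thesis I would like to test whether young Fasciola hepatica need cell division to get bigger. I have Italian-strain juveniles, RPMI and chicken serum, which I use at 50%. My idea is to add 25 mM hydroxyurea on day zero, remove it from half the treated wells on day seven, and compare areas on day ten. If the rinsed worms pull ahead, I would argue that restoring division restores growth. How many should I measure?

**Best answer**

More worms will not rescue that argument. Your rinsed juveniles should indeed grow, by something like 20% in area, but at day ten they will still have very few nuclei that label with EdU. You would get the result you hoped for without having restored proliferation.

Test the restoration itself before choosing a sample size.

1. Add wells that never receive hydroxyurea, so that every treated sample has a control of the same age.
2. Sample on days seven, ten and fourteen. These are the end of treatment and three and seven days after washout.
3. Give each sample EdU for the preceding 24 hours, then fix the worms, measure their area and count labelled nuclei. Avoid labelling throughout, which can also mark differentiated progeny.
4. Measure *nanos* and *ago-2*, the presumed stem cell markers, in sister wells at each time.
5. If labelling and markers both come back, you have a recovery condition to compare with continued treatment. If the markers persist but labelling is absent, you do not.
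6. If both stay low, reduce the dose first. Since 10 mM already reduces growth and labelling, it is a sensible place to begin. Repeat the same measurements at each dose.

Is a lower dose sure to give you a reversible block? No. A dose that suppresses proliferation and then releases it has yet to be established in these juveniles, and it is also an open question whether waiting longer helps. The familiar quick recovery after brief synchronisation of cell lines is no guarantee for a worm treated for a week.

Run the pilot first, and size the main experiment around a regimen that passes it. If none passes, leave out the claim that restoring division restores growth, and report the area changes alongside the EdU counts.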